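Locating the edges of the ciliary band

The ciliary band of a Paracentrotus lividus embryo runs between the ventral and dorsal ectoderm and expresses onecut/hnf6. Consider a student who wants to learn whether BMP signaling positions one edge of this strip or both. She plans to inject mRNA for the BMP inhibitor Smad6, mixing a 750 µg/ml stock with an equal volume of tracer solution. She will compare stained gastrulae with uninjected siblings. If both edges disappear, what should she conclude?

She should first calculate what is in the needle. The injected concentration equals the stock concentration multiplied by the stock's share of the final volume, which here gives 375 µg/ml.

That number governs the result. In Paracentrotus lividus, smad6 mRNA below about 180 µg/ml mimics BMP knockdown: the dorsal marker msx disappears, the ventral marker chordin remains, and the band spreads dorsally. Above about 220 µg/ml, it also suppresses chordin and ectodermal foxA, both targets of Nodal, and onecut/hnf6 extends across the entire ectoderm. Neither the outcome between these ranges nor the lowest effective dose is firmly known.

Her mixture will therefore erase both edges, as a Nodal knockdown does. Concluding that BMP positions both would assign it work that belongs to Nodal.

To ask her question properly, she should mix one volume of stock with four of diluent, giving 150 µg/ml, and then verify that dose. Injected embryos and uninjected siblings are raised together and fixed when the siblings show clear, localized expression. Suitable starting points are soon after swimming blastula for chordin, mesenchyme blastula or later for msx, and gastrula for onecut/hnf6. Each transcript is then detected by in situ hybridization, with both groups handled alike.

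The chordin stain carries the most weight. Because blocking either pathway eliminates msx, a blank dorsal side shows only that the injection had an effect. Chordin is a direct Nodal target and reveals whether the ventral signal was spared.

Reduced chordin means that the dose is not selective, and absent chordin predicts ventral onecut/hnf6 as well. The remedy is further dilution or a morpholino against the BMP receptor Alk3/6. Normal expression of both markers calls for checking the mRNA or raising the dose, followed by fresh stains. Once she has normal chordin with no msx, she should use that batch to score the two edges, expecting only the dorsal one to give way.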